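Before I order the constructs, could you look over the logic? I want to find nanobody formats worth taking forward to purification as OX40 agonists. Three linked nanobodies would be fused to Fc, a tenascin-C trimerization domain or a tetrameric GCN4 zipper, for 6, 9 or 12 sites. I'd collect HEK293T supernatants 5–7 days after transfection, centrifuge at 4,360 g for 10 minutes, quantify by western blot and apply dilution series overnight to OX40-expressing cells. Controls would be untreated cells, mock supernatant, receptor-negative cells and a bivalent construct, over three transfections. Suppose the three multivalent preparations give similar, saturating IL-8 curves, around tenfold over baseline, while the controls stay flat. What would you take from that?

Let's follow one fusion molecule. It folds, passes the cell's secretory quality control, and then spends up to a week at 37 °C in dilute, spent medium. Our spin removes cells and debris but leaves soluble aggregates, and a denaturing western won't distinguish those from proper assemblies. It then has all night to gather OX40 on the responding cells, which accumulate IL-8 as they signal.

So could clumps be doing the work? A potent minority could contribute, but nanobodies are generally stable and soluble, and ours have met no acid elution or concentration step. The bivalent construct endures the same wait and stays flat, which argues against general clumping, although longer chains could behave differently. To mislead us completely, all three scaffolds would need to be inactive as designed yet aggregate enough to give similar curves. It is much likelier that six or more sites already cluster OX40 effectively, as we would expect for this receptor family.

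The responding cell also meets spent medium, which could provoke IL-8 by itself. Our flat mock and receptor-negative controls dismiss that explanation.

We would conclude that all three preparations have OX40-dependent agonist activity and are worth purifying, so go ahead and order them. We see no advantage beyond six sites in this assay, though western quantification is too rough to rank small potency differences. We can choose on yield and stability, then retest the correctly sized peak from size-exclusion chromatography before assigning the activity to an exact valency.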